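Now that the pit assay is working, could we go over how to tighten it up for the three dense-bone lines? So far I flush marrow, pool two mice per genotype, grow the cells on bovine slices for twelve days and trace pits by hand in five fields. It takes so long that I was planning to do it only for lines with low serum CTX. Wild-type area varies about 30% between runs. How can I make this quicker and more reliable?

Assay all three lines, because numerous weak osteoclasts can give normal or high CTX. Dividing by TRAP5b isn't a safe shortcut, since some defects also reduce TRAP secretion.

1. Culture at least three mice per genotype (ideally six) separately, since pooling hides biological variation. If bone fills the marrow cavity, use spleen precursors for both mutants and littermates.
2. Expand macrophages for three days in 30 ng/ml M-CSF, then seed 20,000 per 96-well slice in triplicate, adding 50 ng/ml RANKL from one lot.
3. Feed every two days and pilot a day eight endpoint. Keep pH consistent, since alkaline medium suppresses resorption.
4. Count multinucleated TRAP-positive cells, swab them off and stain with peroxidase-conjugated wheat germ agglutinin, or toluidine blue for economy.
5. Image whole slices and batch-threshold in Fiji, using ilastik if staining is uneven.
6. Report area per osteoclast relative to same-run wild-type littermates, which absorbs much of that ordinary 30% variation.

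Freeze spare precursors for repeats.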